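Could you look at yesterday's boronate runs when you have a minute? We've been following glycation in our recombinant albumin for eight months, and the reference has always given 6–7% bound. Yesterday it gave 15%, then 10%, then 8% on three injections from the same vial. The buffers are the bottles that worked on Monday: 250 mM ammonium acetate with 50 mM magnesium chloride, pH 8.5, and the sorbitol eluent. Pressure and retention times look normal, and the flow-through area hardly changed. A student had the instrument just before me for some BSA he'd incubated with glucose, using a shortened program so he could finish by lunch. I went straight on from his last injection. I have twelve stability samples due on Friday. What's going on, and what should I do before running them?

This is almost certainly carryover of the student's glycated BSA. His shortened program probably left protein behind, and each of your elutions stripped off more. That explains the falling bound peak with unchanged flow-through.

- Run a full-program blank. A bound peak confirms carryover.
- Wash with 10 to 20 column volumes of sorbitol eluent, rinse the needle and loop, and re-equilibrate. Repeat blanks until they match your usual baseline.
- If the peak persists, run without injecting. Its disappearance points to the injector. Otherwise, try water followed by 50 to 100 mM acetic acid, if the column instructions allow.

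Start the stability samples once two consecutive reference injections give 6–7%, and repeat the reference midway and at the end. Tell the student too, since his results may be underestimates.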